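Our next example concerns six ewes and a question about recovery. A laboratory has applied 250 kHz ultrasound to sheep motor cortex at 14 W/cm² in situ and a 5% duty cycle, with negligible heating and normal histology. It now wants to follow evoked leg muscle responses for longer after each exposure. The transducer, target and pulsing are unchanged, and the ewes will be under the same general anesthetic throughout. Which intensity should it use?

These recordings arise when a stimulus activates motor pathways and electrodes pick up the resulting muscle response. Ultrasound suppression makes that response smaller. In awake sheep, sonication can also provoke head shaking or sudden movement, so each animal needs brief tolerance tests, often ending near a third of the anesthetized intensity.

These ewes, however, remain anesthetized, just as when the setting was established. The laboratory should keep 14 W/cm². It should hold anesthetic depth steady, include its usual controls, and measure how long the responses take to return to baseline.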